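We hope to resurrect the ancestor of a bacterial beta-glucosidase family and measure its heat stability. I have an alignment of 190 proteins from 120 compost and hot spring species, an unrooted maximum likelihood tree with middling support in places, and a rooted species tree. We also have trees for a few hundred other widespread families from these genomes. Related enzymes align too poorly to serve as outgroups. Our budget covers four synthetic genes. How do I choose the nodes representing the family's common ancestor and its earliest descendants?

Those nodes are defined by the root, so settle it before ordering anything. The obvious route is default duplication-transfer-loss reconciliation. However, sugar-degrading enzymes often move horizontally, and your topology is uncertain. Both weaken reconciliation, and heavy transfer pulls its root toward the tips. You could end up making a fairly recent enzyme and calling it the ancestor.

1. Root all your families by minimal ancestor deviation (MAD). At each candidate root, evaluate 2d(a,i)/d(i,j) − 1 for every two leaves i and j. Here a is their ancestor under that root, and d is distance along the branches. Select the root with the lowest root mean square.

2. Reconcile the rooted trees with your species tree, and divide each transfer count by the number of leaves.

3. Keep MAD above about 0.05 transfers per leaf, which means nine or ten transfers in your family. The looser limit of 0.1 is for nearly error-free trees, unlike yours. Both limits are rough, since counts depend on costs and tree error.

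4. If you fall below the limit, reroot by parsimony with loss 1, duplication 2 and transfer 5. This places roots better than 1/2/3, but cannot save a transfer-rich family. Higher costs are untested, and you should not assume better event counts or a better estimate of where the family originated.

5. Check balance, the smaller root clade's size divided by the larger's, across your widespread families. It should resemble the species tree's if transfers seldom cross the deepest split. Values crowding near zero when the species tree is more balanced are a warning, though only an indirect one.

6. Do not abandon MAD because its reconciliation cost is a few percent above the minimum. Do inspect unusually long branches, since unequal rates can mislead it.

7. Reconstruct the root sequence and its two immediate descendants. Spend the fourth gene on the best competing root, to see whether your stability conclusion depends on that choice.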